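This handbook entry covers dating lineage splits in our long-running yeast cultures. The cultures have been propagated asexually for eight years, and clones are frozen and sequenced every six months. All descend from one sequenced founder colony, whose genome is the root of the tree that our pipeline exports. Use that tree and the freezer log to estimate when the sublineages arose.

1. Keep the exported root, because it is the known ancestor. Estimating root and dates jointly matters when the root is unknown and root-to-tip regression might misplace it. Our founder removes that risk.
2. Skip `rtt`, since it could move a correct root.
3. Match the freezer dates to the tips, because they calibrate the clock.
4. Run ape's `estimate.mu` and then `estimate.dates`, since ordinary node.dating is suitable for a correctly rooted tree.
5. Compare branch substitutions with rate multiplied by duration, because a known root does not guarantee a steady clock.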